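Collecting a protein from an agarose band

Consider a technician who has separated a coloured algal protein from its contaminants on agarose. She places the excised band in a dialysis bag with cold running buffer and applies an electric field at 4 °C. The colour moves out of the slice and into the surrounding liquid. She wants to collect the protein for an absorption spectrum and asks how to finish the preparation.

Ordinary electroelution is appropriate here. A particular loss occurs when agarose is heated in iodide and its protein is captured on silica: much stays bound unless about 1% DTT or β-mercaptoethanol was added before melting. This slice remains cold and solid, and no silica is involved, so that precaution has no role. The technician should continue until the slice is pale, reverse the current briefly to free protein from the membrane, and withdraw the liquid. After spinning out any gel fragments, she can record the spectrum against a buffer blank.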